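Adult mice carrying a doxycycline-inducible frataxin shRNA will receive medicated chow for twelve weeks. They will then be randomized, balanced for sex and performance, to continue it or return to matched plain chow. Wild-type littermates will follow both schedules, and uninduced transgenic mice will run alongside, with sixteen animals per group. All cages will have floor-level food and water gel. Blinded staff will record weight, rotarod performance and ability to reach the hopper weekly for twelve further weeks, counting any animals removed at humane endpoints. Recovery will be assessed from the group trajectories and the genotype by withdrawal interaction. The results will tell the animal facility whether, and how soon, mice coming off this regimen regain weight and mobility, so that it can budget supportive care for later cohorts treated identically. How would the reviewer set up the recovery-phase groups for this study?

The facility needs to know what happens to mice when this particular chow is taken away, so I want the recovery groups to experience exactly what later cohorts will. Withdrawal changes several things together. Frataxin can return as the shRNA declines, but the mice also stop consuming an antibiotic that alters gut bacteria, can inhibit mitochondrial translation and may affect appetite. Some weight gain could therefore have little to do with frataxin.

Would that mislead anyone here? It would if I were attributing all recovery to restored frataxin, but future cohorts will come off the same drug, and its effects belong in the forecast. The same holds for any delay while doxycycline clears and the protein rebuilds. Wild-type littermates on both schedules already show what withdrawal does by itself, and the interaction estimates how much more it does in knockdown animals. A different induction method or an added antibiotic arm would use more mice to describe a regimen the facility will not run.

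I would be more troubled if the weakest animals silently dropped out, because the survivors' average could rise without any mouse improving. Humane removals are counted, however, so the trajectories can be read alongside those losses. Randomizing after induction, balanced for sex and performance, keeps healthier mice from collecting in the withdrawal group. Weekly rotarod practice could resemble recovery, but the continuing and uninduced groups get equal practice, and the scorers are blinded. Floor food and gel may support weight before mobility returns, yet every cage has them, and hopper access is measured directly.

Sixteen animals per group should reveal a recovery large enough to change care budgets, although the timing for the slowest mice will be less certain. I cannot predict whether recovery will be complete within twelve weeks, but continued dependence at that point would itself be a useful answer.

I am confident that the design fits its purpose, and I would set up the groups exactly as proposed, basing the care budget on the transgenic mice returned to plain chow.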